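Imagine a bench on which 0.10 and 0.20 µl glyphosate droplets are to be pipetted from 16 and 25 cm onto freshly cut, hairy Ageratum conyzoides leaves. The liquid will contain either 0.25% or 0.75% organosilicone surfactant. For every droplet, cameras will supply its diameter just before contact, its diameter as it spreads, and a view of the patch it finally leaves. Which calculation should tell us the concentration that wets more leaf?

Begin with what the camera sees. A sphere of liquid volume V has diameter Dₗ = (6V/π)^(1/3), giving 0.576 mm for 0.10 µl and 0.726 mm for 0.20 µl. If it also encloses a volume G of air, its imaged diameter becomes

D₀ = Dₗ(1 + G/V)^(1/3).

The usual spreading factor divides the spread diameter D by this, so

D/D₀ = (D/Dₗ)/(1 + G/V)^(1/3).

Air therefore lowers the score for an unchanged footprint. By geometry, a circle with 20% more area is only about 10% wider, and air amounting to a third of the liquid volume would cancel that gain.

In pipetted glyphosate on Ageratum conyzoides, bubbles are more frequent at 0.75% than at 0.25%, and the factor falls while final area rises by around a tenth to a third. The algebra shows how bubbles could produce that reversal without proving that they do, and wetting after impact could contribute too. In either event, coverage needs a measure that leaves out D₀, which suggests these steps.

1. Film about 20 droplets per concentration at 0.20 µl and 25 cm, because large, fast droplets are the likeliest to show bubbles. Inspect them and compare D₀ with 0.726 mm.
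2. If they are clear and the diameters agree, retain D/D₀ for describing impact dynamics.
3. If they are clear but the diameters differ, check the image scale and weigh a counted batch. V is its mass divided by the liquid density and the droplet count.
4. If they contain air, first try excluding them or changing the dispensing, and verify V by weight. Should you need a ratio, try D/Dₗ. It repairs only the denominator, and a bubbly droplet can also enlarge D by landing as a film that bursts.
5. If the real spray carries bubbles too, keep those droplets and report area divided by V.
6. Outline the settled patches at a common time. Within each pairing of volume and height, choose the concentration with the greater measured area.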